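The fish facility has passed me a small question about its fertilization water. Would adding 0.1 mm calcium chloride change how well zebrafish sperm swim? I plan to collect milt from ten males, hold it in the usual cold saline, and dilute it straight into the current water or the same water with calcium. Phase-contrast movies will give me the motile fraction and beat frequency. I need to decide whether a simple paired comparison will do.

I should run the ordinary paired comparison and read any difference as an effect of the added calcium. Zebrafish sperm and 0.1 mM calcium do bring reactivation assays to mind. When the membrane has been removed and the experimenter supplies ATP, concentrations above 50 µM speed the beat in EGTA but leave fewer cells beating, and at pCa 4, 150–200 µM can stop them altogether.

My sperm go from saline straight into water, with their membranes on. They make their own ATP, and I add neither ATP nor ADP. There is no nucleotide concentration or ratio of my choosing that could distort the comparison. Whatever these cells do in the two waters is exactly what the facility wants to know.

I'll activate two aliquots from each male, one in each water, and film them at the same interval after dilution, as usual. Then I'll calculate the ten paired differences in motile fraction and frequency and send the facility their means and confidence intervals.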